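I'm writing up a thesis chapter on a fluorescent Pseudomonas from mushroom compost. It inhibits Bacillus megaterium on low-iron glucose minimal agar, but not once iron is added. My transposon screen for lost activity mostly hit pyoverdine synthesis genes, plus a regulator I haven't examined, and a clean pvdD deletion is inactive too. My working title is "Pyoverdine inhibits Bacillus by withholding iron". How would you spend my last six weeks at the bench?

Use the time to test pyoverdine itself, and leave it out of the title for now. Your mutations and added iron disable the same pathway, on which a different inhibitor could also depend.

Start by capturing pyoverdine from cell-free supernatant on C18. After a water wash, elute in 70% acetonitrile, dry, and verify purity by HPLC. Challenge B. megaterium on your usual agar with amounts below, at and above what the strain produces, including solvent and iron-saturated controls.

Meanwhile, quantify pyoverdine in that regulatory mutant. Normal output without antagonism would argue that pyoverdine cannot do the job alone. Likewise compare glucose and casamino acids cultures, assaying their extracts on identical plates.

Then partition parent and deletion cultures, cells included, with ethyl acetate. Run both phases on reversed-phase HPLC, ending with a 100% acetonitrile hold, and test each fraction.

Your title stands if natural amounts give full inhibition, activity tracks pyoverdine through purification, and iron loading abolishes it. Otherwise, claim only a requirement for pvdD and iron limitation.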